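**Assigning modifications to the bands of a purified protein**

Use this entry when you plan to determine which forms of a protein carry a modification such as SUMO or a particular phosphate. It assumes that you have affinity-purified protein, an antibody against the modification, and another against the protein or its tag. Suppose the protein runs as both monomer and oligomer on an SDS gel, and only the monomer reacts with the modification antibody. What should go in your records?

1. Enter the oligomer's state as unknown for now. SDS need not expose every epitope: fly Fused dimers hide SUMO and pS482 while displaying pT158/S159, and mouse Ulk3 oligomers hide SUMO. How widely unrelated proteins do this is unsettled, so check yours.
2. Excise the oligomer by reference to size markers, then electroelute and concentrate it. This removes existing monomers, which would run with any you release.
3. Give the material a prolonged incubation in 2× SDS loading buffer to separate the subunits. For Fused, 4 to 8 days at −18°C works. For other proteins, take that as a starting point.
4. Blot equal aliquots of intact and incubated oligomer for both modification and protein, so that signal can be related to amount.
5. Confirm that the protein blot shows oligomer in the intact lane and monomer in the incubated lane. Otherwise, the comparison does not count.
6. Compare modification signal per unit of protein. An increase after dissociation means that the intact band under-reports it. Base your final entry on the released monomers.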